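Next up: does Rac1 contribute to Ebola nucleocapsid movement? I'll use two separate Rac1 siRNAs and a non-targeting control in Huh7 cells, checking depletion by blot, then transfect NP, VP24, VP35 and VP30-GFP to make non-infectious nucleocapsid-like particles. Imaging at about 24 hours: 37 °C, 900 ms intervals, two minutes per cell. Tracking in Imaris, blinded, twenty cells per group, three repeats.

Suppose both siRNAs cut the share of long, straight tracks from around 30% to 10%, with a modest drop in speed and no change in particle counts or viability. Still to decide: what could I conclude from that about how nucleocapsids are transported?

The result would be a loss of about two-thirds of the long, straight tracks, with a smaller change in speed. Unchanged particle counts and viability argue against failed assembly or dying cells, and also make it unlikely that the share fell merely because more stationary particles were counted. Two independent siRNAs with confirmed depletion make a shared off-target effect improbable.

One concern is that Rac1 depletion changes cell shape. Less well spread cells offer less flat cytoplasm, so particles could leave the focal plane sooner and their tracks could be cut short. To explain a fall from 30% to 10%, this would need to be a substantial change, visible as rounding or markedly shorter track durations. Huh7 cells that remain attached and spread should still have ample room for long runs, so geometry is unlikely to be the main explanation. Cell area and track duration can be checked in the same movies.

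A second concern is how directly Rac1 acts. Knockdown takes days and alters actin organisation across the cell, so Rac1 could act at the particle or maintain the network on which movement depends. Either would count as a contribution, but these data cannot distinguish them. Rac1 signalling through WAVE to Arp2/3 is a natural explanation, although Rac1 has other effectors and also influences microtubules.

The supported conclusion is that Rac1 contributes to efficient long-range, directed movement of nucleocapsid-like particles in Huh7 cells, apparently affecting the initiation or persistence of runs more than their speed. This is consistent with propulsion by branched actin, but establishing that mechanism would take evidence such as actin-tail imaging together with WAVE depletion or acute Arp2/3 inhibition. The remaining 10% could reflect residual Rac1 or an independent route, and extension to nucleocapsids in infected cells remains an inference from the model system.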